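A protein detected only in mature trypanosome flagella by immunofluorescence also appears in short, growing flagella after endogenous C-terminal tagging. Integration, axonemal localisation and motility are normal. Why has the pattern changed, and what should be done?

My best bet is that tagging has changed the timing, making a late protein arrive early. C-terminal tagging usually replaces the native 3′ UTR, which controls much of trypanosome gene expression, and the tag could also disturb interactions that delay incorporation or mask a targeting or degradation signal. Normal localisation and motility exclude none of these. How often this happens is uncertain, so also check whether the antibody misses protein in growing flagella. Its epitope may depend on a modification or conformation acquired during maturation, or the tag may simply be more sensitive.

First, stain tagged and parental cells with the antibody, imaging the tag in another channel. Compare new and old flagella within dividing cells, using mAb25 to mark the axoneme. If the antibody stains growing flagella only in the tagged line, tagging has altered abundance or timing. Check levels by western blot and retag at the N terminus, keeping the native 3′ UTR. A C-terminal fusion preserving that UTR helps separate altered regulation from tag interference. For fluorescent fusions, use the same fast-maturing fluorophore throughout, mNeonGreen or mScarlet-I, since a slow one can falsely restore the pattern.

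If growing flagella show the tag but no antibody signal, detection is the likelier explanation. Compare methanol fixation with detergent-extracted cytoskeletons, titrate the antibody, and try phosphatase treatment in case recognition depends on phosphorylation.

Should it remain ambiguous, use an antibody against another region on untagged cells before calling the protein specific to mature flagella.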